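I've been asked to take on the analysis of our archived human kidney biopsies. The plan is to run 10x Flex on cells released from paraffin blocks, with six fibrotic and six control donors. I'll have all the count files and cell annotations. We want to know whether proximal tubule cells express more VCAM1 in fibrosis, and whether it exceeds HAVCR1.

A Flex gene count sums its probes, and one can supply nearly everything. That happens in pancreatic organoid cultures, so I should check for it in kidney.

I'll pool each probe's raw counts by cell type and donor, then compare totals and normalized fold changes. If the changes agree, I'll keep the sums. Disagreement beyond donor scatter, probes too sparse to judge, or signal clearly above ambient in negative cells will send me to another assay. Even balanced probes can't guarantee equal detection between genes, so I'll confirm VCAM1 versus HAVCR1 independently regardless.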